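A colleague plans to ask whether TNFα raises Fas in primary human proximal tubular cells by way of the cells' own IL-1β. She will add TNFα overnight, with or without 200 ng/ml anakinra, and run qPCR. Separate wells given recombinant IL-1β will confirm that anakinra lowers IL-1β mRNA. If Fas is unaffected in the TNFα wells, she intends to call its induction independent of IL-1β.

The control needs to measure Fas. In these cells, her anakinra dose against 2.5 ng/ml IL-1β removes roughly nine tenths of the IL-1β mRNA and leaves Fas induction essentially intact. Her reasoning would therefore declare Fas independent of IL-1β even in wells stimulated with IL-1β. Fas is nearly maximal at about 40 pg/ml, so leftover receptor signaling is the likely, though unproven, reason.

She should first dilute IL-1β to map the Fas response, then pick a dose that induces Fas fully and covers what TNFα-treated cells encounter, remembering that supernatant levels can understate this. She should run vehicle, anakinra alone, IL-1β alone and both together, raising anakinra within its nontoxic range. Whether any higher dose blocks Fas has yet to be shown.

If one brings Fas close to baseline, an unchanged TNFα response at that dose argues against needing the receptor. Otherwise, that result decides nothing. Either way, testing the cells' own IL-1β calls for knockdown with a rescue control. I recommend holding the main experiment until she has run the Fas control.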